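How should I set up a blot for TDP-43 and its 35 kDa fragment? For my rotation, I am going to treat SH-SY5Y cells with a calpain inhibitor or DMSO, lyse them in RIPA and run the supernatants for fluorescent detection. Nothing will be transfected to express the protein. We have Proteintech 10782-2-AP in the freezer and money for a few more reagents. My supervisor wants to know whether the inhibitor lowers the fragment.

Best answer: Get Abcam ab57105 and test it beside the antibody you own. Both show full-length TDP-43 in this kind of lysate, but ab57105 also picks up a faint 35 kDa band that 10782-2-AP does not reliably detect. With your freezer stock alone, you could get a handsome blot and miss a real change. The evidence is limited and qualitative, and labs get different results, so check it on your samples.

1. Prepare cleared lysates of DMSO-treated, inhibitor-treated and TDP-43 knockdown cells. Load the same set twice on a 4–12% gel and wet-transfer to PVDF.

2. Probe one set with ab57105, a mouse monoclonal, at 1:1,000 overnight at 4°C, followed by a near-infrared anti-mouse secondary. Probe the other with 10782-2-AP and an anti-rabbit secondary. Include a loading control.

3. View both blots overexposed, since you will probably not see the fragment otherwise.

4. Look for a 35 kDa band that weakens with knockdown. It must also be strong enough in the DMSO lane that you could still measure it after the decrease you hope to see. Weakening supports its identity but is not proof, because knockdown also inhibits GSK3 in these cells, and GSK3 inhibition itself lowers the band.

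5. Measure each band from raw data in which it is unsaturated. Subtract local background, and make sure that the bright 43 kDa band does not bleed into the fragment's box.

6. Report full-length protein over loading control, fragment over loading control, and fragment over full-length protein.

Nobody knows why the antibodies differ. It could be sensitivity or blot conditions, and a cross-reacting band has not been ruled out.

Go with whichever antibody passes step 4, or with either if both pass. If both fail, tell your supervisor that the fragment was undetected, and do not call it absent.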